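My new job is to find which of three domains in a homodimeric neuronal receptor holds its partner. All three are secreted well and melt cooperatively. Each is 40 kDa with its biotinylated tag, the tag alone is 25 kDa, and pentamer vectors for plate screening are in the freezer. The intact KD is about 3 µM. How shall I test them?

Misfolding is the obvious fear, but cooperative melting argues against it. What bothers me is dismantling something that normally works as a pair. A detached part may need different conditions to reveal its activity, so its silence could reflect the test. If I let plates eliminate domains, I might throw out the right one and invent a composite site.

Such a domain can give nothing as either bait or pentamer, while showing essentially normal affinity once immobilised for surface plasmon resonance (SPR). The evidence is thin, and re-pairing on the chip is only a proposed explanation, but three fragments are cheap to check.

So all three get SPR before I design any dimers. On streptavidin I'll capture 150 response units of tag and 150 × 40/25 = 240 of each domain, plus equimolar intact ectodomain. I'll inject freshly gel-filtered monomeric partner at 0.3 to 30 µM and 20 µl/min, fit the reference-subtracted plateaus, and look for saturation with a KD close to the intact value.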